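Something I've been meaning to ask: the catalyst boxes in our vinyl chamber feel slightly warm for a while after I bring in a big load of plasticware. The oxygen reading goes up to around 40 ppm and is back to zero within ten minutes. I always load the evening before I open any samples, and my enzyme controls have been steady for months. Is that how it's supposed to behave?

Yes, that's how it should behave. The palladium catalyst combines incoming oxygen with hydrogen to make water, and that reaction releases heat. A big load brings in extra air trapped in tip boxes, tubes and packaging, so the catalyst has more to do for a while. Many catalyst boxes also have a heater or pick up warmth from the fan. A brief rise to 40 ppm that clears within ten minutes shows that the catalyst is active and has enough hydrogen.

Loading the evening before is a good habit, because plastics keep releasing dissolved oxygen for hours, even while the catalyst holds the reading at zero. Months of steady enzyme controls tell you that overnight is long enough for your work, so carry on with your current routine and your usual catalyst regeneration schedule.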